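How can taking something out of a sample give you more to measure? In plasma mass spectrometry, stripping out most of the sodium can enlarge even the signals of some sodium-bound amino acids. The excess probably hampers the formation of ions, while the little that remains is enough to bind them.

Sequencing offers another case. The enzyme mix USER II must snip looped adapters before DNA can be copied efficiently, but it barely works in the spent mixture used to attach them. Purify the DNA and it cuts well, probably because an unknown inhibitor is gone. Both responses depend on what surrounds the target, which brings me to your project.

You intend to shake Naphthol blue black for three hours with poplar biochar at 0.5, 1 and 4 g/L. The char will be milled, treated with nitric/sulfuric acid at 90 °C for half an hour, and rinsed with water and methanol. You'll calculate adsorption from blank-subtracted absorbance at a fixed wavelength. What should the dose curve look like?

Each increase in solid may also enrich the liquid in something that dulls the response. Your dye stands where the amino acids and DNA stood, and char leachate replaces the sodium and spent mixture. I expect a rising curve, probably lying above the truth, because overlooked dye is scored as adsorbed.

Cleaning is less dependable in your case. Such strongly oxidized char can still release fragments after those rinses. They appear to bind the dye, moving its peak some 35 nm redward, and blank subtraction won't move it back.

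Please plot no percentages until you have compared full, corrected spectra with dye alone at every dose. Add known dye to matching three-hour leachates as well. If shape and response hold, draw your curve. If the peak shifts, don't simply read at its new position. Report it, and obtain numbers by chromatography validated with spike recovery.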